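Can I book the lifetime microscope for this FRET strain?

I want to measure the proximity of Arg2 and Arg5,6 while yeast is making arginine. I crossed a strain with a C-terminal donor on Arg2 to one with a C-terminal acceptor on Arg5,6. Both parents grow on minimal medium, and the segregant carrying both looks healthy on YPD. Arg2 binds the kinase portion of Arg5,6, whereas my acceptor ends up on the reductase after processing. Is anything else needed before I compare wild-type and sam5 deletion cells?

Your strain with both fluorophores has only been grown on YPD, which supplies arginine. C-terminal tags on Arg2 and Arg5,6 can be harmless separately yet cause arginine auxotrophy together, despite the processing you describe. Perhaps each weakens a larger assembly, though that mechanism is inferred from plate growth in one background. Either way, sparing the known binding partner is insufficient.

Your comparison adds a risk. Deleting SAM5 can remove this requirement, while making tagged Arg7 with tagged Arg5,6 fail instead. You could end up comparing starving cells with growing ones.

In both genotypes, wash untagged, donor-only, acceptor-only and double-tagged cells. Adjust them to about OD 0.5 and spot tenfold dilutions on YPD, minimal agar, and minimal agar plus 1 mM arginine. Look for an arginine requirement confined to the double, and check that it segregates with both tags in your cross.

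If it does, relocate or replace a fluorophore and retest before booking. Imaging with added arginine would leave the defect in place and suppress the pathway you want to watch.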